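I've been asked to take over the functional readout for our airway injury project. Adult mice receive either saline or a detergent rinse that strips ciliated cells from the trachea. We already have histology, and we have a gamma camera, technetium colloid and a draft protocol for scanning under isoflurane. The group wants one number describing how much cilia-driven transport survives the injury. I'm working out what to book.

Normally I would scan anesthetized mice and compare slopes, but that credits cilia with mucus moved by expiration. A stripped airway can still clear at around half the normal rate, and one with immotile cilia at around 80%. There is no fixed background to remove, because airflow dominates when cilia fail and adds little otherwise. The essential change is to measure once breathing has stopped.

1. I'll euthanize each mouse by ketamine/xylazine overdose before giving any tracer, leaving the airway intact. After confirming death, I'll continue at once, keeping the delay consistent.
2. I'll keep the body horizontal and at 37°C throughout, since cold slows cilia.
3. I'll place radioactive alignment markers under the skin, then slowly deposit about 150 nL of technetium-99m sulfur colloid, about 10 µCi, near the bifurcation.
4. Within about 30 seconds, I'll start a 15-minute recording that excludes the stomach.
5. I'll calculate percent cleared as 100 × (1 − remaining counts/initial counts). Clearance slows later, so I'll fit about the first five minutes, confirming that window from the saline curves.
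6. I'll report 100 × injured slope/saline slope, with both groups euthanized.

Other labs have had mixed results, so I need a pilot with live and euthanized animals, which will also give me the variance for sample size. Euthanized controls should approach their live rate, roughly 8–11% per minute depending on site. If they lag badly, I'll look for cooling, delay or cannula damage. Known immotile mice should clear almost nothing after death.

If the group also wants total clearance, I'll add a separate breathing cohort, standardize anesthetic and posture, and log breathing rates, since all three can shift the apparent deficit. My conclusions will cover only large airways, and I won't assume that intermediate values are proportional to surviving ciliary function.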